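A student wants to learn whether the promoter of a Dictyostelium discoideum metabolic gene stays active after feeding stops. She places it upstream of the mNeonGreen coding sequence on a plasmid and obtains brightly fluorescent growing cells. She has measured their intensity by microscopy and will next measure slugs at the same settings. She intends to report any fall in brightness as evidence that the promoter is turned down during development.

**Question 1. Would dim slugs justify her conclusion?**

They would not. Her mNeonGreen is unfused, so its C-terminus is free. In this form it performs well during growth but can lose most of its signal by the slug stage, even under a promoter that remains active. Developmental degradation is a plausible but unconfirmed explanation. Her reporter could therefore produce the very decline she is looking for.

**Question 2. What should she build?**

She should put Achilles behind her promoter. This yellow protein stays bright in slugs and can be imaged with 488 nm light and a GFP emission filter. It is the choice whenever a fluorophore is expressed alone or must end a fusion.

If she later tags the enzyme itself, she should first determine which end tolerates a tag. An available N-terminus allows the order mNeonGreen, linker, enzyme, stop codon. Because only Lifeact is known to be rescued this way, she would compare both orientations with an Achilles fusion and confirm localization with a separate marker.

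**Question 3. How can she distinguish a reporter effect from a promoter effect?**

The loss has not appeared consistently across laboratories, so she needs her own controls. She should express mNeonGreen and Achilles separately from her promoter in the same vector. A coaA-driven Achilles line is a useful positive control because coaA labels slugs fairly evenly, although that promoter would not rescue mNeonGreen.

She should develop each line with no unlabeled cells added and survey whole slugs for dark regions and aggregates, since a handful of bright cells proves little. Keeping settings constant, she then measures growing cells and the anterior and posterior of about ten slugs per line. After background subtraction, the slug median divided by the growing-cell median gives retention.

If mNeonGreen retains far less than Achilles under her promoter, the fluorophore is implicated. If both fade while the positive control stays bright, promoter decline becomes plausible, and she can check it by measuring transcripts.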